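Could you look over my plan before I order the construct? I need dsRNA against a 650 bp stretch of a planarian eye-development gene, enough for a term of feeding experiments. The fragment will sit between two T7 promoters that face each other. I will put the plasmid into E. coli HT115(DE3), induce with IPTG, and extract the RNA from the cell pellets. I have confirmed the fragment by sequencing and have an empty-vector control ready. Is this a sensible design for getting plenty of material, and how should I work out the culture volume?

Your design is sensible, so order it as planned.

Facing promoters become costly in cell-free transcription, probably because opposing polymerases obstruct each other. In that setting, outward-facing promoters with a target copy each can give several times more dsRNA. Your RNA, however, will be made inside E. coli, where that penalty does not carry over to a fragment of your length. From about 400 bp upward, facing promoters tend to give somewhat more in cells, up to about double. I would reconsider only for a very short target, around 120 bp.

1. Clone the single 650 bp copy and verify the plasmid.
2. Induce a small culture alongside your empty-vector control.
3. Extract the RNA, remove DNA and single-stranded RNA, and purify what remains.
4. Calculate micrograms of dsRNA as A260 × 46.5 × dilution factor × volume in mL.
5. Estimate the full-length fraction on a native gel, using the control to recognize host bands.
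6. Divide the mass you need by the full-length yield per millilitre of culture, and allow some extra for handling losses.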